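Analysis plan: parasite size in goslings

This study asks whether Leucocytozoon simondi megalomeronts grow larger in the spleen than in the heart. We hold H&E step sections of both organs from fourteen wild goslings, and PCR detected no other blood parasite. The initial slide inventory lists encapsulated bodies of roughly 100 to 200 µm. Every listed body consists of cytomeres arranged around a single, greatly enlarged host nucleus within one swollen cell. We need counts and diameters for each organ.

All listed bodies will be scored as megalomeronts on H&E. Staging needs more work when a large, walled structure has no visible central body, since a vessel filled with small meronts can then pass for one encapsulated parasite. Here the inventory records an enlarged host nucleus, which is the central body, within a single host cell in every case. Actin staining to test for a vessel wall would therefore add nothing to the decision, and none will be ordered.

A reader will match profiles between levels so that each megalomeront is counted once. At the level showing its largest profile, the reader will measure the longest axis and the axis perpendicular to it with a calibrated scale, excluding the capsule, and average the two. Counts will be reported alongside the tissue area examined.

We will calculate a median diameter for each organ in each gosling. For birds with megalomeronts in both organs, we will report the mean paired difference and its confidence interval, treating the bird as the unit of analysis.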